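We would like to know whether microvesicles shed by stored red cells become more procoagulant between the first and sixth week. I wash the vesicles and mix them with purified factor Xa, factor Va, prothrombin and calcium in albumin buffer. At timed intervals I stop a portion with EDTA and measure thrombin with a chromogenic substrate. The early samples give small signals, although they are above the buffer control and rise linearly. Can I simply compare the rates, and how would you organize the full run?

Yes, compare the initial rates. Small vesicle signals need special handling when the vesicles are the sole trigger in plasma. There, tissue factor pathway inhibitor damps initiation, and weak samples give erratic curves that do not finish. The remedy is to block it with antibodies, in plasma collected in low-contact-activation tubes. Your mixture consists of purified factors with no plasma to supply that inhibitor, and you provide factors Xa and Va directly. Neither measure is needed.

Keep the factor concentrations, temperature and sampling times constant, and put early and late samples from each unit on the same plate. Run duplicates, a no-vesicle control and a thrombin standard curve. Convert the readings to thrombin concentration, fit the linear part against time and subtract the control slope. Use two vesicle dilutions to confirm that the rate is proportional to the amount added.

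Compare weeks within each unit. Rates per volume of stored product describe total activity, while rates per particle describe the average vesicle. Both reflect membrane support for prothrombinase.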